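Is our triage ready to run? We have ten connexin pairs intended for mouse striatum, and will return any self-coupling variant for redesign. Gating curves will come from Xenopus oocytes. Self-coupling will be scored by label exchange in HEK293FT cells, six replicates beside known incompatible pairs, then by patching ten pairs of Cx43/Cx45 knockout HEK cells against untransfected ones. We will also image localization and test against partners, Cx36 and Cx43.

Whenever a plan rejects proteins before they reach their destination, I check which host casts the vote, because interactions can differ between cell types. An engineered connexin can self-couple in oocytes, for reasons still unknown, without detectably doing so in mammalian cells. Using that frog result to reject a tool for mice could lose a good design.

Your oocytes, however, supply only gating curves, a job they do well. Every rejection will rest on mammalian docking and currents, with appropriate backgrounds, and self-coupling under those conditions is a sound reason to redesign. Run the triage as written. Send back the variants with unwanted coupling, and advance pairs that couple with each other while both self-pairings stay at background.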